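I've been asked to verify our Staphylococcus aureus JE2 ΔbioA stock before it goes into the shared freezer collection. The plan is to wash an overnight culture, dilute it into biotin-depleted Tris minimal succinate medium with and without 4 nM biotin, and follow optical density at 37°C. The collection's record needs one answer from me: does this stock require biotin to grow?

Could 37°C mislead me? It can with wild-type JE2, which makes its own biotin. In this medium, 4 nM gives that strain no detectable boost at 37°C but shortens doubling by about a third at 30°C. Labs differ on that result, so for a wild type I'd check both temperatures myself.

This stock, however, lacks bioA. It cannot make biotin, and its need persists at the optimum. I'll inoculate both conditions at OD600 0.0001, keep the reader at 37°C, and record a requirement if only the supplemented wells grow.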